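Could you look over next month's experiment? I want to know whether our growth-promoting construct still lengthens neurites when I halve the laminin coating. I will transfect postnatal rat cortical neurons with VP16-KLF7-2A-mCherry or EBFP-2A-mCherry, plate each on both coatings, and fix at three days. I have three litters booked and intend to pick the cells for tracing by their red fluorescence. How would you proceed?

Go ahead with those plasmids. A linked reporter is a concern with KLF6, which can lose most of its growth effect upstream of 2A-mherCry and is better expressed untagged beside a separate marker. Your factor is VP16-KLF7, which works in exactly this configuration, so there is nothing to reclone.

Use equal DNA amounts, stain for βIII-tubulin, and trace at least 200 red neurons per condition. Calculate culture means for each litter, then compare the gain over EBFP on the two coatings.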